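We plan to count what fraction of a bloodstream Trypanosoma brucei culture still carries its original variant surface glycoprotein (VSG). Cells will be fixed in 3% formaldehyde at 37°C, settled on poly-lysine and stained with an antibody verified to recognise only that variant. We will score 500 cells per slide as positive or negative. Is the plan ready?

Cross-reaction with other variants is the obvious concern, but the antibody's specificity is already established. A subtler one is that a packed surface is cross-linked before probing, and obstructed sites go uncounted. The immune receptor Siglec-1, for example, partly escapes one antibody by binding sugars on its own cell.

For that error to matter, the scored molecule must be the one concealed. Fixing these trypanosomes warm, instead of chilling, washing and fixing at 0°C, can abolish staining beneath the coat even with Triton, probably by linking VSG into a barrier. That may well happen on these slides.

However, the count concerns VSG itself, which stains at either temperature. Fix at 37°C, wash twice, block for an hour and score as planned.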